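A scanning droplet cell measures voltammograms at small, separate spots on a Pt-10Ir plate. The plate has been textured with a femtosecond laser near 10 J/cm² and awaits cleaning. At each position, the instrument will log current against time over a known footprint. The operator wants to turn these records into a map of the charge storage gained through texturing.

A map made after routine sonication would understate the gain. Stored charge scales roughly with wetted area, so

∫|I|dt / footprint ≈ q(A − ΔA) / footprint,

where q is one cycle's charge per true area, A is the textured area without debris, and ΔA is the area lost in cleaning. One minute of ethanol sonication can remove 5–10 µm pieces while leaving convincing texture. CO₂ snow stabilizes comparably but removes pieces only up to 2–4 µm, generally reducing ΔA. Therefore, spray with snow just enough to clear nanoparticles. Evidence is limited, so check losses by imaging identical sites before and afterward.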